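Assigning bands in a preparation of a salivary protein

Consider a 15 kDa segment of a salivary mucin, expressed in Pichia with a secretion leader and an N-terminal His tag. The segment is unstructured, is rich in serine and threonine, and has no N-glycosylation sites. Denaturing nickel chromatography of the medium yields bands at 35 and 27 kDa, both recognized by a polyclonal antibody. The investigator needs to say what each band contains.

Gel mobility reflects sugar as well as chain length, and O-mannosylation can add more apparent mass than proteolysis removes. Even the upper band may therefore be a fragment. Nickel binding does not settle the matter, because tagless pieces can copurify under denaturing conditions. Native histidine clusters are the probable cause, although evidence is limited and confirmation would require mutating them.

Begin by looking for lysines or arginines where cleavage would part the tag from a region carrying both glycosylation sites and clustered histidines. Then probe with anti-tag and anti-target antibodies, preferably using constructs tagged at opposite ends, and examine a stained gel for small pieces.

Above all, subject both bands to Edman degradation, allowing for mixed starts. For a start at residue s in a construct of N residues, the polypeptide mass is at most about (N − s + 1) × 110 Da.

Periodic acid–Schiff staining and a downshift with broad-specificity α-mannosidase, run beside an enzyme-only lane, support O-mannosylation but do not establish length. Each band remains "possibly truncated" until both ends are demonstrated.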